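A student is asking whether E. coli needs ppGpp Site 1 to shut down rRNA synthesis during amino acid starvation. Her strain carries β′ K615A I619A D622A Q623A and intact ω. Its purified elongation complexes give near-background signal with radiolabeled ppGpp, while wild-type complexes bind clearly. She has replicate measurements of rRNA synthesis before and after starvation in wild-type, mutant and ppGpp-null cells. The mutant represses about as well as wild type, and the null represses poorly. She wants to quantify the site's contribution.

Begin with what produces a mutant phenotype. Let S be the effect of completely losing a site, and let f be the fraction of its function that an allele retains. In a simple proportional model, the observed defect is D = (1 − f) × S. A small D can thus mean either a small S or a large f.

That ambiguity matters when an allele spares important contacts. The traditional Site 1 allele, β′ R362A R417A K615A ωΔ2–5, leaves most of the guanine pocket intact and understates the site's role in DNA damage survival.

Here, however, the substitutions remove guanine packing at I619, base recognition at D622 and Q623, and a backbone contact at K615. Loss of binding has also been measured against a working positive control. She can reasonably take f as near zero, which gives D ≈ S, and make the ordinary comparison.

1. For each replicate, calculate repression as R = log(synthesis before starvation / synthesis after starvation), with synthesis normalized to cell mass.

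2. Average R within each strain. The total ppGpp-dependent repression is T = R(wild type) − R(null).

3. Calculate the repression lost in the mutant as D = R(wild type) − R(mutant).

4. Divide D by T. Because D approximates S, this ratio estimates the share of ppGpp-dependent repression, on a log scale, that requires Site 1.

5. Obtain a confidence interval from the variation among independent cultures. Its upper end shows how large a contribution the data could still conceal.

Since her mutant resembles wild type and her null does not, D/T will be near zero. Provided the interval is narrow, she should report that Site 1 is largely dispensable for rRNA repression under these conditions. This agrees with the role of Site 2 in starvation responses, and she needs no new allele.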